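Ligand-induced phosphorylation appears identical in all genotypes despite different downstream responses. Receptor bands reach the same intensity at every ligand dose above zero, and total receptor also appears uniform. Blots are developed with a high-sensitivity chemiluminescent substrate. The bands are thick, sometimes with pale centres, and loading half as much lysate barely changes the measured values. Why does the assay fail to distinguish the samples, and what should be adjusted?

The blots are almost certainly saturated. Pale centres indicate that excess HRP is exhausting the substrate, and halving the load should roughly halve the signal. Total receptor may be equally unreliable.

1. Switch to standard ECL or fluorescent secondaries, since shorter exposures cannot fix substrate depletion.
2. Run twofold dilutions of your strongest sample, from about 20 to 1 µg, and choose a load that is linear for both antibodies.
3. Dilute the HRP secondary another five- to tenfold if bands remain hollow.
4. Image digitally without saturated pixels, then normalize phosphorylated to total receptor.

If responses still plateau, try lower ligand doses and a 2 to 60 minute time course. Should the genotypes still match, examine individual phosphosites, receptor trafficking and downstream coupling.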